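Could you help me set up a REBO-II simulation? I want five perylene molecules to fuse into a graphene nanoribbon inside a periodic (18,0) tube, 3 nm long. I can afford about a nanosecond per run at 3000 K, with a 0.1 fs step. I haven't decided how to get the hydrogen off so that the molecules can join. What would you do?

You have an obstacle to remove, which invites removing it as thoroughly as possible. However, useful yield often peaks at partial effort, because whatever speeds one stage can spoil the next. People studying DNA repair meet this when they add extra cutting sites for Cas9. They get more breaks but less finished repair, probably because lingering enzyme obstructs it.

For you, the temptation will be to delete the hydrogen or make its bonds very feeble. Rings would fuse, but hydrogen happens to have a second job, capping the edges so that the sheet stays flat. You would tend to get cages or the beginnings of an inner tube.

The bonds must be weakened just enough, from 4.53 eV to around 3.7–4.0. Leave every hydrogen in the cell and alter one number, the exponent β in the C–H attraction, from 1.4344 to 1.54 Å⁻¹. That gives about 3.8 eV. As the margin is tight, run eight values from 1.50 to 1.57. Minimise each product, then pick one rich in hexagons, with atoms averaging 0.6–0.8 Å from a fitted plane and about 26–31 hydrogens still bound to your 100 guest carbons.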